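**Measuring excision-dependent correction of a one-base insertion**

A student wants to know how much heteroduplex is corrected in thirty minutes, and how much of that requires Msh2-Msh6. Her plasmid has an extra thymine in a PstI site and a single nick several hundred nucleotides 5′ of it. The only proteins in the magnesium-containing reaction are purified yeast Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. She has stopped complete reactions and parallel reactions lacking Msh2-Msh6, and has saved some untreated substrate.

Before choosing a background, ask whether anything in the mixture nicks DNA close to the diagnostic site. PstI can cut the insertion-free strand of an uncorrected +T site. When Mlh1-Pms1 incises the other strand within roughly five nucleotides, the two cuts mimic repair. Such reactions need a background that retains all the incision proteins, including Msh2-Msh6, and lacks only polymerase.

This mixture contains no Mlh1-Pms1, and its starting nick is far away. An uncorrected molecule nicked by PstI therefore holds together and runs at full length on a native gel. Fragments can be read as restored sites, and the usual analysis applies.

1. Purify the DNA from each reaction.
2. Digest equal amounts, including the untreated substrate, with PstI and a linearizing enzyme. Digest a homoduplex with an intact site alongside them to verify complete cutting.
3. Separate the products on native agarose and image the gel without saturating the bands.
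4. Sum the two fragment intensities in each lane. Percent cleaved is 100 × fragments / (fragments + full-length linear DNA).
5. Check that the untreated substrate gives little or no product.
6. Subtract the value without Msh2-Msh6 from the complete value. Report both values and their difference, with the variation among replicates.

The complete value measures total correction. The difference estimates the part requiring Msh2-Msh6, since the omission accounts for nonspecific Exo1 excision followed by gap filling.

The polymerase also permits this subtraction. With polymerase δ, removing Msh2-Msh6 can increase strand displacement and exaggerate background, so mispair dependence would be tested with binding-defective Msh2-Msh6(F337A). Polymerase ε does not displace strands in this way. The student can proceed with the samples she has.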